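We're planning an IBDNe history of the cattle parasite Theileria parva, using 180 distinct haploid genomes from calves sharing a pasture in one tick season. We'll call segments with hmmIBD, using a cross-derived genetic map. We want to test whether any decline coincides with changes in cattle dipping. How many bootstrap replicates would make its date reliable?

A borrowed recombination rate is the usual threat to dating, but you have a measured map. The shared pasture matters more, since sampling around one source can capture whole broods. Their recent kinship may be misread as older population change, and resampling the same data carries that bias along.

Your calves could harbour siblings from one parasite mating in a tick. In malaria simulations, accurately called segments younger than 1.5 generations can cause part of a dip around 20 generations back. You might therefore credit tick control with a spurious decline. Results vary among labs, and in Theileria this remains a suspicion.

No replicate count settles it, so spend the computing time on a benchmark first. Simulate a smooth history with your map, markers and sample size, then compare true and called segments with and without that youngest class. Use those runs to calibrate pruning at thresholds reaching 25–50% sharing, an unvalidated substitute for the ages you can't observe. Lengthening the cutoff would keep sibling segments and can spoil older estimates. Then bootstrap the broad trend, and date a decline only with outside support.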